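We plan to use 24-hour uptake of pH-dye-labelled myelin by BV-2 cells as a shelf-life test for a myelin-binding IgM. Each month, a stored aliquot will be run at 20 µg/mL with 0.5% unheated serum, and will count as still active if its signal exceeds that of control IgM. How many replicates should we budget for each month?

Before counting replicates, look at your pass mark, which is set by wells that receive a treatment of their own. Whenever a reference treatment depresses a response, anything that leaves the response alone seems to raise it. Replication only makes that error more precise.

Your reference is control IgM, which can hold 24-hour myelin uptake below the level seen with vehicle. The evidence comes from a single product, so yours may differ. But if it lowered uptake by 30%, an aliquot with no effect whatever would score 1.43-fold, and you could assign a shelf life that the antibody doesn't have.

Define activity against vehicle, then, and keep the isotype for specificity. Put all three conditions on every plate, with cells and myelin, in matched, preservative-free buffer. Budget at least three independent experiments each month. Within each, subtract background and calculate test/vehicle, control/vehicle and test/control, then take confidence intervals from the log ratios across experiments. Pass an aliquot as active only if the test/vehicle interval lies above 1, and call that activity specific only if test/control passes too.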